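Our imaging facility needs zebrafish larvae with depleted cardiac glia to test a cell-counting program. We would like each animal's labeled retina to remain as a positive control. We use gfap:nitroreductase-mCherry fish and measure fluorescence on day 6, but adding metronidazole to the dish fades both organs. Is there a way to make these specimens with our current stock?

Reporter loss depends on the drug dose each organ receives, so tissues sharing a transgene can respond differently. Inject metronidazole into the caudal vein during days 3 to 5. The heart receives the bolus before whole-body dilution, while the retina, although accessible to the drug, may receive too little for ablation.

Use the lowest dose that depletes the heart. Retinal sparing has only limited support, so compare both organs with vehicle-injected siblings and count nuclei manually. Accept the retina as your control only if its confidence interval excludes meaningful loss.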